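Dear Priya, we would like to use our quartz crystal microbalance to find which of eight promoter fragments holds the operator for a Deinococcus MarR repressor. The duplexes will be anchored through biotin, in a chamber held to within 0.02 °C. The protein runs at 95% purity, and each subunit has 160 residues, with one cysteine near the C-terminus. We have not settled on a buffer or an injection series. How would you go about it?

Thermal drift is the familiar enemy of a microbalance, but your chamber is steady enough to put that aside. Think instead about what one binding event weighs. Any sensor that responds to load will exaggerate an interaction if the molecule touching the surface has others chained to it, and the exaggeration can swamp the contrast between right and wrong partners.

Your C-terminal cysteine could provide the chain. In tiled SPR screens, a MarR repressor with only one cysteine per monomer can give strong signals everywhere when oxidized, and reveal its sites only when reduced. Disulfide-linked multimers are the probable reason. I can only suspect the same on quartz, but it would give you eight large frequency shifts and the false impression that sequence doesn't matter.

Start with 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT, both for the baseline and for diluting the protein. Inject 10, 100 and 1,000 nM, and include an unrelated duplex. Then check the suspicion by comparing reduced protein with untreated protein in DTT-free buffer, on the sensor and on a nonreducing gel. If it is right, reduction should remove larger species and narrow the binding to a few fragments. Make that comparison before treating uniform signals with dilution, salt or competitor.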